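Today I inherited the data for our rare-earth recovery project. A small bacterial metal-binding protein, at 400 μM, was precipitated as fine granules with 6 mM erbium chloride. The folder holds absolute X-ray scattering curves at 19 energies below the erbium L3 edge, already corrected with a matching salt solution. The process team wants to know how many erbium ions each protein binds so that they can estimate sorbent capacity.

That is fifteen ions added per protein, so the granules could be holding unbound salt, which the correction would leave behind. If I fit uniform protein–erbium spheres, I might promise several times the real capacity.

I need three components in each sphere: protein·Erₓ, separate ErCl₃ and water. Each solute gets a volume fraction φ and density d, giving number density n = φdN_A/M for formula mass M. With Z electrons per formula, my contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water, and my erbium density is m = xn₁ + n₂.

I'll extract the nonresonant, cross and resonant curves and fit them jointly as Δρ²P, ΔρmP and m²P, with P for lognormal spheres. The team gets x, because m/n₁ counts salt too.

Can scattering settle that split alone? It can't, so I'll profile chi-squared over x under several plausible density and fraction bounds. I'm also borrowing an inferred salt phase from limited peptide work. I'll request ICP-OES and ultraviolet absorbance on washed, redispersed pellets, and rely on those if x wanders.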